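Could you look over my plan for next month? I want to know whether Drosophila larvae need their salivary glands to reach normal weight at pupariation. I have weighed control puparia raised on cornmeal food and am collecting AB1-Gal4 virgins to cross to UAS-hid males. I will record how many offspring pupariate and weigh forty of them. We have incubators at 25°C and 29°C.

A quick reading of that cross would wrongly suggest that larvae cannot live without salivary glands. AB1 with hid leaves no larval survivors, probably through killing in other tissues, and C147, T155 and 34B share the problem. Glandless larvae can in fact pupariate on soft food.

Replace AB1 with GawB-derived hsp70-Gal4 and give no heat shock, as it already expresses in the glands. Use your 25°C incubator from egg laying onward. The animals must remain below 30°C to avoid widespread induction, and 29°C leaves little room for drift.

Check the driver with nuclear GFP in every instar, then cross it to flies carrying both UAS-hid and that reporter. Look for absent glands alongside bright ones in reporter-only controls. Green nuclei elsewhere signal unwanted induction.

Raise both groups on fresh, continually moist paste of about equal parts dry yeast and water. Your cornmeal weights will therefore need replacing.

Neither survival nor developmental delay is well characterized, so run a pilot. Then collect at least 40/p hatchlings, taking p as the lower confidence limit of the fraction that pupariate.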